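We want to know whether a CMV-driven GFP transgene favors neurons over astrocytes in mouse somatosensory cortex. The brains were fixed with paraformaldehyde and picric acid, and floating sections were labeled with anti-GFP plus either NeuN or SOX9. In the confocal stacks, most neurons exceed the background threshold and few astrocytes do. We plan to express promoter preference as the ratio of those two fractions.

That ratio could mistake a difference in detection for a difference in expression. A cell is counted only if it both makes GFP and stains above threshold. Ignoring false positives, for each cell type:

observed fraction = expressing fraction × probability of detection.

Fixation probably conceals some GFP epitopes. A bright neuron can lose signal and still clear the threshold, whereas a dimmer astrocyte with thin processes drops beneath it. The two probabilities therefore need not cancel, and negative controls measure neither.

To separate the terms, we must change detection while holding expression constant. Adjacent sections from one brain should share the same expressing fraction. Before blocking, heat one set to 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine, then cool and rinse. Stain and image both sets identically, taking thresholds from matching transgene-negative tissue.

If the astrocyte fraction increases while negatives remain blank, detection was limiting, and heated sections should supply the counts. Otherwise, omit heating. The mechanism is unproven and the undercount's size is unknown, so no standard correction factor replaces this check.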